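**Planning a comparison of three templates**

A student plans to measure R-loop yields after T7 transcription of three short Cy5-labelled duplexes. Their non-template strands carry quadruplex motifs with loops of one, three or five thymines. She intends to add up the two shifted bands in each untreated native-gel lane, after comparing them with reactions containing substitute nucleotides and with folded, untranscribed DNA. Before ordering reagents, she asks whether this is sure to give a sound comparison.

Yes. For short linear templates transcribed by T7 polymerase, this approach works, and it does not depend on how well a nuclease performs.

The familiar alternative, scoring only what RNase H destroys, does have that dependence. Gentle digestion abolishes the slower band, an R-loop with a DNA:RNA hybrid quadruplex. It only diminishes the faster band, an R-loop with an intramolecular DNA quadruplex. Survival rises as loops shorten, so her one-thymine template would be undercounted most.

The full procedure has four stages.

1. Establish which bands are R-loops. Both are absent when 1 mM ITP and 4 mM GMP replace GTP. Only the slower is suppressed when the replacement is 1 mM 7-deaza-GTP and 4 mM GMP. A shifted band that forms with ITP is not counted.

2. Locate DNA that is merely folded. Cool untranscribed template from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This marker travels well ahead of both R-loops, and signal beside it is likewise excluded.

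3. Quench immediately before loading with about 0.08% SDS and 10 mM EDTA. The detergent matters, as EDTA by itself leaves part of the faster species higher in the gel.

4. Excite Cy5 directly. The percentage yield is 100 times the combined signal of the two bands, divided by all DNA signal in the undigested lane.

What she cannot take for granted is the amount of resistance in her own tubes. Laboratories report differing results, and a longer digest at a higher temperature can leave no R-loops at all. She should check with 2.5 U RNase H per 20 µL, comparing 5 minutes at 25 °C against 15 to 30 minutes at 37 °C, beside untreated samples and the marker. Complete clearance would make counting by loss valid too.

Her own calculation holds with either outcome, so she should order the reagents and proceed.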